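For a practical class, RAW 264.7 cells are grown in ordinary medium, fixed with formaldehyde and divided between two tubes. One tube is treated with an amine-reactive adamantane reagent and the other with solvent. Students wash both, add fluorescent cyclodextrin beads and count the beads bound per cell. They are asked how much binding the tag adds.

Adamantane can inflate capture counts by activating living macrophages, even where no cyclodextrin is present.

Question 1. When does that call for extra controls?

Answer. Tag-only and sugar-only controls are needed when live cells are cultured with a label such as Ac4ManNAda.

Question 2. Could activation contribute here?

Answer. It could not. These cells were fixed before meeting adamantane, so they cannot raise CD11b or build F-actin in response.

Question 3. What should the students calculate?

Answer. They should make the usual subtraction, taking mean beads per tagged cell minus mean beads per solvent-treated cell.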